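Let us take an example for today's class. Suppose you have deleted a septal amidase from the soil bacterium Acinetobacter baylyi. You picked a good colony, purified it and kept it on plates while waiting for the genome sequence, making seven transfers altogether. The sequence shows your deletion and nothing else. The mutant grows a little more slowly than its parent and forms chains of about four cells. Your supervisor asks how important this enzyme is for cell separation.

You would like to say, "Not very." But all you know is how the cells behave at transfer seven. An amidase mutant can get over much of its poor growth and chaining in around five passages, with no suppressor turning up in the genome. Perhaps protein expression shifts, or perhaps sequencing misses something. The evidence is descriptive and from just one species, so I cannot give you a safe number of transfers or a factor to multiply by. You have to look.

So go back to the beginning. If you froze nothing then, rebuild. Pick several independent mutants, and please include the miserable, gluey ones. Freeze them that day, and count every transfer, even during construction. Write down growth, texture and cell shape immediately. Use agar first, because a really sick mutant may never grow in your flask.

Here comes the part that matters most. Passage those isolates on purpose, with the parent alongside, freezing as you go. Five rounds is the minimum, and you need seven to match your old culture. Then revive early and late stocks, grow them as little as you can, and compare them directly.

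What are you looking for? You may see four-cell chains in both. Measure the entire distribution, with the clumps, and ask whether the giants have vanished. Handle the cells gently and use a light microscope, since tangled chains may never reach an electron microscope grid. Give every trait its own score, because one can stay broken while others mend.

Sequence early and late to look for mutations, and put the gene back to show that it is responsible. Neither tells you how sick the cells once were.

If the defect shrank, give your supervisor both states with passage numbers, leading with the earliest. If it held across independent isolates, use the later cultures for those traits. Inducible depletion can probe whether even the first colony adapted. Until then, say that your passaged strain is mildly affected and may have started out worse.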